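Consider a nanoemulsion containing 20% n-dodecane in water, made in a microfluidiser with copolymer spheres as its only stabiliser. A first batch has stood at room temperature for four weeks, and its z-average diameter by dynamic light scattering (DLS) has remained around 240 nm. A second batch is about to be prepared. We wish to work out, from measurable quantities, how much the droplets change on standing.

Begin with what happens in the vial. Dodecane dissolves slightly in water, and more readily from small droplets, so large droplets grow at their expense. The quantity that changes is thus an entire distribution.

DLS records one fluctuating signal from all sizes together and reduces it to a z-average. That number can stay level for weeks while the distribution widens. The exact reason is unresolved, the evidence covers only a few related systems, and no correction factor is available. To check our emulsion, we need to separate sizes before detection, as analytical centrifugation does.

1. A droplet of diameter d, differing in density from water by Δρ, experiences a net force πd³Δρa/6 under centrifugal acceleration a.

2. Creaming at velocity v through an aqueous phase of viscosity η, it meets a drag of 3πηdv.

3. Equating these gives v = Δρad²/(18η), and hence d = √[18ηv/(Δρa)]. A droplet twice as wide moves four times as fast, so a coarse population pulls away from the rest.

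4. The drag law assumes isolated droplets, so dilute to about 1% v/v. Spin replicates in 2 mm cells, stepping from 500 to 4000 rpm, on the day of preparation and every week afterwards.

5. Calculate Δρ using 0.75 g/cm³ for the oil. Neglecting the denser particle shell biases absolute diameters but is acceptable for relative changes.

6. Overlay the volume-weighted cumulative distributions. If a fraction fᵢ of the droplet volume has diameter dᵢ, the mean is m = Σfᵢdᵢ and the width is s = √[Σfᵢ(dᵢ − m)²].

7. Compare changes in both with the variation between replicates, and record any coarse tail or second population. This is the decisive step, because s weights outlying sizes strongly and may reveal ageing before m does.

Finally, seek corroboration from rising DLS polydispersity and large droplets under the microscope. If a matching emulsion of far less soluble squalane changes little, ripening is the likely mechanism.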